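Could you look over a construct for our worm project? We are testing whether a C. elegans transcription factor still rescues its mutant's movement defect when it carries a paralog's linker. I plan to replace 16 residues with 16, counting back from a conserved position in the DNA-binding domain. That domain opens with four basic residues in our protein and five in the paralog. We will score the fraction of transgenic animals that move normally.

Move the downstream junction first. Your count carries over the paralog's first basic residue, which could weaken rescue and make the linker seem essential. Align the clusters end to end, with one gap inside yours. Take donor sequence only up to the start of its cluster, then continue with your own four basic residues, even though the protein becomes shorter.

Evidence for this effect comes from a single mouse paralog pair, so test both designs against wild type at matched expression. Assign the linker only the defect they share.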